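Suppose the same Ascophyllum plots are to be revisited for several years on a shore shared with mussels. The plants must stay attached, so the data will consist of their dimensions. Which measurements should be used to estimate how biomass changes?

A bundle's mass scales roughly with length times cross-section, hence with length × maximum circumference², the best predictor for harvested plants. Field experience suggests, however, that mussels enlarge this circumference. Since 1.1² = 1.21, a tenth more girth implies 21% more mass, so variable settlement could mimic growth. Separating heavily fouled shoots risks breaking them.

Repeated surveys therefore need a gentler measurement. Girth 2–3 cm above the holdfast is workable, though it fits less tightly and its reduction of error is unquantified. Record it with length at every census, and calibrate log mass against log(length × basal girth) using cleaned plants harvested elsewhere on the shore.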